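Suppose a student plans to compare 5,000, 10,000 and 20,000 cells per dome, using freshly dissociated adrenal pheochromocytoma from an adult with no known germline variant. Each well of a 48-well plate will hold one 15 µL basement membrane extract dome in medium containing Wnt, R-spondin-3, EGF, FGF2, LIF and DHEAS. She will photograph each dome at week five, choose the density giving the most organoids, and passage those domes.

**1. Why might her photographs point to the wrong density?**

In these first platings, organoids emerge outside the matrix from about two weeks or later, while cells inside often contract into a dense cluster. A productive well could therefore score as a single lump. Dome photographs miss an unknown share of the organoids, so she cannot trust their ranking.

**2. How should she make the comparison?**

She should scan wall to wall at 4×, through the floor and dome depth, at plating and weekly. For each density, she should tally outside organoids, inside organoids and dense clusters separately, using one size threshold and excluding aggregates present at plating. To protect those counts, she should feed gently from a clear spot and inspect the spent medium before discarding it.

**3. What should she passage from the best wells?**

She needs both the organoids and the clusters, which contain scattered chromaffin cells. She should save the medium, rinse the floor, dissolve the dome and rescan for leftovers, then dissociate and pool both fractions.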